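What we discard during a preparation is seldom a random sample, and so what we keep can mislead us. Let me give you two examples before turning to your proposal.

Some Bacillus strains grow on seedling roots in thick clumps. Wash the roots before counting, and much of that growth falls off, while dispersed strains lose less. The count then undervalues the very strains that built the most biofilm.

Oceanographers lose the opposite end of the size range. When they gather cells on a standard filter, many of the tiniest escape with the water, and the community looks richer in large cells than it is. Both measurements partly reflect who survives the handling.

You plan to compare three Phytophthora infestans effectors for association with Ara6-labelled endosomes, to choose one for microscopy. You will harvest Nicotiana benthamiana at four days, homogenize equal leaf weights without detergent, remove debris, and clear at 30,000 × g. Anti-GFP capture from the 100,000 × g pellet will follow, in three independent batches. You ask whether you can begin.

Your clearing step sorts compartments as the wash and the filter sort cells. The large ones will leave like the clumps, taking their cargo along. All three effectors may look weak, and if they are distributed differently, you could pick the wrong one.

Please make one change first, and use the 30,000 × g pellet as your main source. The few effectors examined in this system co-purify with Ara6 largely from there, probably in bigger endosomes, and only slightly from the later pellet. You are luckier than the root biologist, since your lost material waits in a tube. Resuspend both pellets without detergent and capture them separately. Crude bands can appear in both, so rank your candidates on the eluates, by total effector and by effector relative to captured Ara6.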